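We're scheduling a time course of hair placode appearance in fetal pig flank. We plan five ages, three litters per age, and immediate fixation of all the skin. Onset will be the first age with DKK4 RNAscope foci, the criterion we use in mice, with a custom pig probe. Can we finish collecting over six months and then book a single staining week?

That timetable stakes every collection on a marker whose credentials come from another mammal. Placodes can look alike and depend on the same signalling while differing in particular genes. If your marker is one of those, blank sections will read as skin that is too young, and you'll date onset late or never find it.

There is a precedent, though it is thinly documented and unexplained. In uncultured human fetal skin, DKK4 is essentially invisible in situ, even though placodes express other WNT targets and RT-PCR can be positive. Pigs may resemble either mice or humans, so this is only a suspicion, but you should settle it while you can still obtain live tissue.

Put a pilot after your first collection, choosing an age with histologically visible placodes. Stain adjacent sections for DKK4, EDAR and SHH, checking the last two against morphology as well. Keep some skin unfixed, and culture it for about 20 hours with vehicle or with 250 ng/mL WNT3A plus 500 ng/mL RSPO2. That recipe induces DKK4 in human skin, and may need adjusting for pig.

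If native placodes show DKK4, keep your schedule. If nothing does, investigate the probe and stimulation. If only explants do, redefine onset using whichever other marker labels the native placodes, and then book your staining week.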